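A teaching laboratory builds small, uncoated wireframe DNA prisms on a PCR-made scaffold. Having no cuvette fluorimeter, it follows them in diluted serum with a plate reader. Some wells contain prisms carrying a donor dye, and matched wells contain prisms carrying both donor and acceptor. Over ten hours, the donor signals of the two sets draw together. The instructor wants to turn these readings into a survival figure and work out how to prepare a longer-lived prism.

The readings converge because nucleases cut the prisms, separating the dyes and relieving donor quenching. With donor intensities I_DA and I_D from wells with and without acceptor, E = 1 − I_DA/I_D. If a fraction f remains intact, E is approximately f × E_initial + (1 − f) × E_digested, with the baseline obtained by adding DNase. Hence f = (E − E_digested)/(E_initial − E_digested).

To survive, a prism must both fold properly and resist cutting. Supplying α-thio-dNTPs during scaffold synthesis adds resistant phosphorothioate linkages, but heavy substitution leaves misfolded particles that degrade readily. These opposing effects make f peak, at about 15–20% substitution, where ten-hour survival roughly doubles. Folding is impaired at 35% and poor at 50%, even with surplus staples. PCR remains productive there, so yield cannot locate the peak.

Therefore, start each nucleotide at 160 µM normal plus 40 µM α-thio. The peak may shift with geometry, and FRET senses only the dyes' surroundings. Confirm the choice by imaging and by running 0, 10, 15, 20 and 35% in a single serum lot.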